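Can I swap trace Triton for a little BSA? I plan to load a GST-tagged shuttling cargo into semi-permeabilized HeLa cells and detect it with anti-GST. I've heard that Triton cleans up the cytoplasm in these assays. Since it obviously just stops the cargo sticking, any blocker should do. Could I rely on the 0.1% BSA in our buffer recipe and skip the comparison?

Most people would reach for a little BSA first, but the reasonable fallback is 1% (10 mg/mL), and you can't assume a tenth of that works. Sticking is only the probable explanation, so it doesn't make blockers interchangeable. Triton X-100 at 0.01% does lower the background, slightly better by eye than 1% BSA, while nuclei still accumulate cargo and exclude antibodies. Compare both with no blocker, looking for dimmer cytoplasm and undiminished nuclei. Confirm that your nuclei exclude antibodies and a cargo-sized dextran, then keep the Triton in your transport mix.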